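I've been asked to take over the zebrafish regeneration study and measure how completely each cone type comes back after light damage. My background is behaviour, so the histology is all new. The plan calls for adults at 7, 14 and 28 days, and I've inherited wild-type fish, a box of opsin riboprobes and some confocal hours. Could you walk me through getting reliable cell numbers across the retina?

I'd use fluorescent in situ hybridization on whole retinas and count on a systematic grid. Practise on spare eyes first.

1. Check that your probes cover UV (sws1), blue (sws2), green (four rh2 genes) and red (two lws genes). Pool probes within each class, because the genes are expressed in different regions.
2. Allow about six fish per time point, plus undamaged controls and a group at three days to establish the initial loss.
3. Dark adapt for two hours to loosen the pigment epithelium. Euthanize, notch each eye dorsally, isolate the retina and fix overnight in 4% paraformaldehyde at 4°C.
4. Label two classes per eye, including controls in every batch. Keep proteinase K mild, since cones lost in processing mimic light damage. Check for this in a few extra fish per group by leaving one eye unhybridized and comparing counts. If hybridized eyes fall short, use unhybridized counts wherever shape identifies the cone type. Immature cones may still need labels.
5. Make four relaxing cuts and mount photoreceptors up, with coverslip spacers.
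6. From a random start, take 40x stacks at 30 to 50 evenly spaced sites. Count blind in 50 × 50 µm frames, excluding cells touching the left or bottom edge.
7. Multiply mean density by retinal area, treating each fish as one replicate. Report regions separately too, because damage is usually worst centrally and dorsally.

If the riboprobes disappoint, HCR probes make multiplexing easier. Give EdU around days two to five if you need to distinguish new cones from recovering survivors.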